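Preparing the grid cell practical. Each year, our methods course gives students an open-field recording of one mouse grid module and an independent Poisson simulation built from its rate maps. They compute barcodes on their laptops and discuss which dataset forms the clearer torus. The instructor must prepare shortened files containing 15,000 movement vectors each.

1. Export both random and most-active vectors from each dataset. Random selection tends to hide recorded tori and favor Poisson ones, while high activity reverses this.

2. Export both subsets from a control whose rates share a rectified cosine-sum multiplier, with mean one and the recording's peak frequencies. This tests whether rhythms explain the difference.

3. Have students process all six files identically and report them together, since either rule alone can choose the winner.

4. Check for the reversal before class, because its support comes from rats.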